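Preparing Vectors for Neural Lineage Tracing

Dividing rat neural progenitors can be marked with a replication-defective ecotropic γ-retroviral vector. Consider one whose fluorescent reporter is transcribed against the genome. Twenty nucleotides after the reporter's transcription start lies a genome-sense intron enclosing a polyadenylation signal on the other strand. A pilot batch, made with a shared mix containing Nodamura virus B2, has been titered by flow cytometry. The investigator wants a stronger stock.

An inverted cassette depresses titer when its transcript pairs with the vector genome. In this construct, early polyadenylation prevents that pairing, and splicing removes the insert before packaging. Producers therefore look nearly dark, while target cells express normally. B2, which suppresses the response to double-stranded RNA, has nothing left to rescue and can lower yield.

The first step is thus to remake the stock without B2. From wells under 20% positive, calculate titer as positive fraction × cells seeded ÷ supernatant volume in mL. The penalty rests on limited evidence from ecotropic vectors, and its proposed cause, interference with packaging, is unproven. Measure it in at least three paired preparations, equalizing DNA with empty plasmid.

If titer remains poor, inspect the backbone for splice sites around the packaging signal, and prefer one without them. With VSV-G, spliced progeny may also enter producers and regenerate double-stranded RNA. Applying 20 nM bafilomycin A1 for three hours before the next-day medium change can partly help lentiviral production, but needs direct testing with γ-retroviral vectors.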